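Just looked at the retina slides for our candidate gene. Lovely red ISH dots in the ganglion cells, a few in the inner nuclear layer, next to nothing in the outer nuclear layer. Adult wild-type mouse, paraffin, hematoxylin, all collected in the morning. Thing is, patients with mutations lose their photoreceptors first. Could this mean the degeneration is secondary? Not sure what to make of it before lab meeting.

It could, but these slides don't yet show that photoreceptors lack the transcript. I'd check these possibilities in order:

1. The counterstain may be hiding it. The outer nuclear layer is so densely packed that red dots disappear against hematoxylin. Fast Red fluoresces, so view the same slides with a Texas Red filter alongside the negative control, then repeat with little or no hematoxylin.

2. The signal may be next door. Much photoreceptor mRNA sits in the inner segments. Check the RPE too, where melanin obscures dots and defects can kill photoreceptors.

3. Expression may be low or rhythmic. Confirm that Polr2a is detectable in photoreceptors, and add an evening collection.

4. The probe may miss a photoreceptor isoform. Compare its target region with retinal RNA-seq coverage.

5. Mouse and human may differ. Look up rods, cones, RPE and Müller glia in single-cell atlases for both. Cones are only about 3% of mouse photoreceptors, so cone expression would look sparse anyway.

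The fluorescence and atlas checks should fit into an afternoon. At lab meeting, I'd say, "We detect it in the inner retina, and photoreceptor expression is unresolved." Even low expression can be essential, so showing that degeneration is secondary would ultimately take cell-specific knockouts.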